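Estimating how many motor proteins cling to a microtubule is a routine task in electron microscopy, often done from the diffraction produced by their even spacing. Floppy motors spoil the estimate. They can crowd the filament yet diffract feebly, since the signal depends on neatness too.

Embryologists have a comparable difficulty with retinoic acid. Its usual indicator gene stains faintly at the tail end of older chick embryos, where a second gene shows that signalling is under way, possibly through other receptor combinations. Each standard measure carries a hidden condition, and reports too little wherever that condition fails.

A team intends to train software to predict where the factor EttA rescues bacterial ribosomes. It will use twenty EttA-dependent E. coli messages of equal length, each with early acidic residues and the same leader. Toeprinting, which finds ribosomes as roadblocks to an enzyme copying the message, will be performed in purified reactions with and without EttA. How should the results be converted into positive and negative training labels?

The hidden condition this time is that a troubled ribosome remains a roadblock. Staying attached is to the toeprint what neatness is to diffraction, or a responsive gene to the stain. At some acidic stretches ribosomes probably let go instead, leaving no band. Label those sites negative, and the software may learn to recognise stable stalls while overlooking other places where EttA works.

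Sound labels need additional reactions. EttA-EQ2, a mutant unable to use ATP to depart, can pin ribosomes at these unseen sites, although it stops some at the start codon too. The team should run it alongside buffer and active EttA, starting at 5 µM protein, on every message and on a copy with its acidic residues neutralised. Sites that remain blank should stay unlabelled. Provisional positives are internal bands, whether cleared by EttA or captured by EttA-EQ2, that vanish from the neutralised copy under the same treatment.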